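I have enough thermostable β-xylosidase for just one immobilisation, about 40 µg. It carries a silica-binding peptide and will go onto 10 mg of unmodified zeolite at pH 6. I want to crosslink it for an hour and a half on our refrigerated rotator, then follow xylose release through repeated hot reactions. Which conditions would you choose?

I would start from the fact that you will keep replacing the liquid around something only loosely anchored. Whenever a new solution overcomes such an anchor, the sample shrinks unnoticed. Gut physiologists see this when cultured glands come off the dish in washes lacking magnesium, probably because adhesion depends on it. Lost cells then read as weak secretion.

Your anchor is the peptide, and discarded reaction liquid could take enzyme with it, understating the catalyst's lifetime. Since zeolite provides no amines, permanent retention relies on joining protein to protein.

You may be tempted to protect scarce enzyme with 0.5% glutaraldehyde, but under these conditions under-crosslinking is the greater danger. Against an eluent, expect to lose about half at 0.5% and a fifth at 3%.

Use 10%, although it is not a proven optimum. Mix 80 µL of 25% stock with 120 µL of phosphate buffer, rotate the pellet in it at 4 °C as planned, and wash three times. Before cycling, check that a small aliquot releases no activity into 1 M betaine, pH 6, whereas one saved before crosslinking does.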